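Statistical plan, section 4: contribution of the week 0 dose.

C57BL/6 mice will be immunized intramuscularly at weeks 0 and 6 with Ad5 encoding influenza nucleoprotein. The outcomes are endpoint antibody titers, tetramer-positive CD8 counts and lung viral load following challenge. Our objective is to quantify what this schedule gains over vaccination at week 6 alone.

Most investigators would start with controls given empty Ad5 at week 0. That usually inflates the gain, because prior Ad5 suppresses antibody and CD8 responses to later Ad5-encoded antigens.

Our primary comparator will therefore receive buffer first. Before the shared week 6 vaccination, arms receive vaccine (A), buffer (B) or empty vector (C). We will report A − B on mean log values. Since laboratories disagree, and antibodies occasionally increase (fiber-displayed epitopes, Friend virus antigens), we will also test C − B, two-sided, separately for antibodies, CD8 counts and viral load.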